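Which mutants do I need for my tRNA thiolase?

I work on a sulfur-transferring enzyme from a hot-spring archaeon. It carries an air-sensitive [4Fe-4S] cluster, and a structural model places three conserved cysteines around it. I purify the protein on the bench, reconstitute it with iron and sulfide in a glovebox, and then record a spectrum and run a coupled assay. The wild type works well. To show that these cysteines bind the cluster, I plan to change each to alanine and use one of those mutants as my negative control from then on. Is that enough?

Best answer: Order seven variants, and record spectra before reconstitution as well as afterward. A protein missing one of three ligands can come out of reconstitution with nearly wild-type absorbance and about two-thirds of the activity. Excess iron and sulfide probably fill a site that holds its cluster poorly in cells or air. Your plan could therefore hide a real defect and leave you with an active negative control.

1. Make the three singles, the three doubles and the triple. The triple is your candidate cluster-free control.
2. Scan each protein immediately after purification, keeping air exposure the same. Calculate relative occupancy as (variant A410/A280) / (wild-type A410/A280). This is where a single substitution should show most clearly, perhaps as a loss of half the signal.
3. Reconstitute all proteins identically, desalt, and scan again at matched concentrations. Compare each result with its earlier value. Include the triple to measure nonspecific absorbance.
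4. Assay equal amounts of protein, plot them on one axis, and replicate enough to resolve a 30% decrease. Load more variant only if a pilot gives little signal.
5. Vary enzyme amount and reaction time, since a coupled assay can compress differences.
6. If a fourth cysteine lies nearby, replace it alone and together with the neighboring ligand. A sharp extra loss in the combination suggests that it can stand in for that ligand.
7. Check that the doubles and triple are folded, and confirm cluster type by iron and sulfide analysis and EPR.

Poor occupancy after purification, together with a progressive loss of activity from singles to doubles to the triple, would support your assignment.

The evidence for this tolerance is limited, and one substitution does inactivate many iron-sulfur enzymes. Your own series will show which kind you have. Function in cells needs a separate test.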